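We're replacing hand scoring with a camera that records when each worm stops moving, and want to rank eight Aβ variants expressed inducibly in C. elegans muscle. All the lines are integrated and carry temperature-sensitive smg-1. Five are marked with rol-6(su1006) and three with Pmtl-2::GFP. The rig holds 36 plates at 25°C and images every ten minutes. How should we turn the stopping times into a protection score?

A score needs a baseline, and your panel contains two families of strains, built with different markers. If a family trait shifts the measurement, any common baseline will sort the entries partly by family, however objective the instrument.

With hand scoring, Rollers paralyze later than intestinal GFP strains carrying the same Aβ construct, even though they move abnormally from the start. Nobody knows whether this reflects muscle use, the way paralysis is recognised, or something else about the few strains involved. Your camera may therefore see a different gap, or none. If the delay persists, your five Rollers will drift up the ranking, and you could pursue the wrong variants.

To keep the marker from being scored as protection, compare each variant only with a reference that shares it. Include two wild-type Aβ strains in every run, one Roller and one GFP, both in your smg-1 background. Three plates per strain will fit on the rig. Use over 100 worms per strain, record from upshift so that you catch early onset, and do at least three runs. The gap between the references should show whether the camera sees the delay, but don't use it as a correction factor. Define each score as the variant's time to 50% immobility minus that of its own marker's reference in that run.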